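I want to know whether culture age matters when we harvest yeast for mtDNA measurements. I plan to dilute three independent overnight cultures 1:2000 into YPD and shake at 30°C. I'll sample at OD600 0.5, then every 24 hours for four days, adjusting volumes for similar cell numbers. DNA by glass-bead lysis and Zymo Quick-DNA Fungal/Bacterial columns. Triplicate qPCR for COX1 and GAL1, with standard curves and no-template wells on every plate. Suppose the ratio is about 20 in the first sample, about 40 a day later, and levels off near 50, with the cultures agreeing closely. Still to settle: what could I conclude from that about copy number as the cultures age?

I'm measuring mtDNA per nuclear genome, so I first wonder about the denominator. Growing cells are often in S or G2, whereas older cultures mostly sit in G1. If the average falls from roughly 1.5 GAL1 copies per haploid cell to one, that alone would take the ratio from 20 to 30. It would qualify a per-cell claim, but reaching 50 needs more than even a full halving.

I also wonder about extraction, since older cells have tougher walls. Bead beating releases both genomes from a broken cell, though, so poorer breakage mostly reduces yield. Relative recovery would have to shift 2.5-fold to explain the result, which seems unlikely with the same columns and similar cell inputs.

I would conclude that harvest age matters: mtDNA per nuclear genome doubles in the first day and levels off at about 2.5 times the exponential value. That fits glucose exhaustion and the shift to respiration, although it doesn't separate metabolic state from age itself. The per-cell rise is probably smaller, and the values 20 and 50 are absolute copy numbers only if my standards are calibrated in copies. For comparisons, I'd harvest at a fixed growth phase and time.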